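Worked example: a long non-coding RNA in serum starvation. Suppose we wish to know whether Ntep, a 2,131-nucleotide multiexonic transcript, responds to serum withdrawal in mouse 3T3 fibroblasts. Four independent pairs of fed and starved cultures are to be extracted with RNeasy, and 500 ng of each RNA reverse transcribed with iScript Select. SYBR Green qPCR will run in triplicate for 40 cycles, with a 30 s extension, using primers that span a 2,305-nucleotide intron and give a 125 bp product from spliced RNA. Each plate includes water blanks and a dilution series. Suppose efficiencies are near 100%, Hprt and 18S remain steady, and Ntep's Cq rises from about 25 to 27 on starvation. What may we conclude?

Let's begin with what SYBR Green sees, which is any double-stranded DNA. We need to know whether something besides spliced Ntep could set these Cq values.

The obvious candidate is genomic DNA, since RNeasy can carry some through and water blanks won't reveal it. But across the intron, genomic DNA or unspliced RNA would give a product of 2,305 plus 125, or 2,430 bp. With a 30 s extension, that amplifies poorly compared with a 125 bp product. Even an intronless genomic copy, if carried over equally, would add a constant background and shrink the difference. Primer dimers are similarly unpersuasive: at Cq 25 to 27, with clean blanks and a well-behaved dilution series, they are unlikely to contribute much, and a melt curve would confirm that. If spliced Ntep were absent, we'd expect very late signal or none.

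Next, could starvation change our yardstick? Starved fibroblasts contain less RNA per cell, and reference genes can respond to growth state. But we load equal RNA, and both an mRNA and a ribosomal RNA stay steady. To erase the result, we'd need a fourfold loss in recovery or reverse transcription that affects Ntep in the starved samples while sparing both references. That is implausible. If Ntep simply followed the bulk RNA, its Cq would stay near 25. Any fall in total RNA per cell would make its decline per cell larger.

So we can take the shift at face value. With steady references, ΔΔCq is about 2, and at near 100% efficiency the starved-to-fed ratio is about one quarter. We may conclude that serum withdrawal lowers spliced Ntep carrying this exon junction roughly fourfold, or 75%, relative to the references. Whether that comes from altered transcription, splicing or decay, and whether Ntep itself affects proliferation, are separate questions.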